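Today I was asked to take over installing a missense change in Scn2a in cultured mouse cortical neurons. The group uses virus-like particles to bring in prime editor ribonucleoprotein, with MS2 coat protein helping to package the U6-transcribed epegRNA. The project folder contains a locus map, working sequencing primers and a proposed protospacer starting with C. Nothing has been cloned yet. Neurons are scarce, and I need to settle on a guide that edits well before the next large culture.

That C is the decision that matters most. For a plasmid experiment I would stick a G in front and move on. Here the neurons get only the complexes already packed, and those soon decay. Guide is usually the scarce component, and a dangling 21st nucleotide seems to make loading worse. Some sites lose around three- to fivefold in editing, which I cannot afford.

First, I will take exactly the 20 nucleotides preceding the PAM. Had they started with G, that would settle it. As it is, I will clone them unchanged and also clone G plus bases 2–20. I cannot assume U6 handles a C start well, and the evidence is too narrow to say which will win. A G-extended construct will show me whether length matters at this locus.

Next, I will read the finished plasmid sequences for any G supplied by the backbone, overhangs or design program. I want neighboring synonymous edits wherever possible, to dodge mismatch repair, and just one MS2 hairpin, placed in stem-loop 2 of the scaffold. Adding hairpins could cost me editing.

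Then comes a small pilot. The three batches go through production and concentration side by side. Replicate neuron wells get a range of doses, with equal particle counts across designs, and I harvest about 72 hours later. My score is the number of reads with the intended edit and no indel, over every aligned read. I will rank designs where the response is still climbing, since saturating doses could make them look alike.

If all disappoint, I will supply either guide or editor by plasmid the day before treatment. If guide alone restores editing, it is what the cells lack. I would then measure packaged guide by RT-qPCR across the spacer and 3′ extension, dividing by particle count from a capsid ELISA.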